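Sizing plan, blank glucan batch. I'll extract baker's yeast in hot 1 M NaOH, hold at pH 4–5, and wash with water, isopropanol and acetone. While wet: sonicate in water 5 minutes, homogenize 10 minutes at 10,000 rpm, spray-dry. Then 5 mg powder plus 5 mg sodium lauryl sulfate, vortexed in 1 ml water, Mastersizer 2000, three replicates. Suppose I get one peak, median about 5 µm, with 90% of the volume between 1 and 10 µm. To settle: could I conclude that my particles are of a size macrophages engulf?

My first thought is that spray-drying could fuse glucan shells into clumps that survive vortexing, and laser diffraction would count each clump as one particle. How much would that matter? Alkali-extracted yeast walls roughly retain the dimensions of the cell, about 3–5 µm, so a 5 µm median fits single shells with some small clusters. Extensive clumping should give a shoulder or peak at tens of microns, which a volume-weighted distribution emphasizes. Even if some of my 5 µm objects are clusters, both they and their constituent shells are small enough to engulf.

I also wonder whether lauryl sulfate flatters the result. It could disperse loose clumps that would re-form in culture medium, but that concerns how I prepare a dose, and it would not shrink the shells severalfold. Surfactant bubbles would mostly add a coarse peak, which I am supposing is absent. Measuring in water also means I am sizing hydrated particles, as the cells would meet them.

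So yes, I could conclude that the batch, as dispersed, is of a size macrophages engulf. A median near 5 µm, with 90% of the volume between 1 and 10 µm, sits well within the phagocytic range.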